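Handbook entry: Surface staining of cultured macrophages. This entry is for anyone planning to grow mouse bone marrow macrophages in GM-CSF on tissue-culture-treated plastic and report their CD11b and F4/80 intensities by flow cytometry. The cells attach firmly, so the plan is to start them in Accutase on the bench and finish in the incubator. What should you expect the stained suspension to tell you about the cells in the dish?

Expect good recovery of live cells, but a CD11b intensity somewhat shifted by the harvest. Five minutes of Accutase at room temperature plus 10 minutes at 37°C changes it relative to a cold, enzyme-free harvest. Proceed as follows instead.

1. Digest with Accutase for 10 minutes, entirely at room temperature. Keep both conditions, because the shift belongs to the warmer, longer incubation as a whole.
2. Gently scrape off the remaining cells, so that the firmly attached ones are included.
3. Harvest parallel dishes with EDTA for 15 minutes on ice, then scrape. This provides an enzyme-free reference, though an imperfect one, with only about 70% of cells alive.
4. Record yield and viability, since the room-temperature digestion may not match the warm one.
5. Compare every marker you will quantify within matched live-cell gates. Expect comparable CD11b, but moderate differences in F4/80 and some subset frequencies. A gap beyond replicate variation shows harvest dependence without identifying the right value.
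6. Report CD11b from the room-temperature harvest, and identify any harvest-dependent readouts as such.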